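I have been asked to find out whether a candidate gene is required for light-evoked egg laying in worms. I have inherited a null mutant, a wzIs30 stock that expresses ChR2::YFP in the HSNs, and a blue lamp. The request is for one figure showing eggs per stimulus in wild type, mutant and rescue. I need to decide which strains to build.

I should test animals with just one copy of wzIs30, produced by fresh crosses for every experiment. My first instinct was to make everything homozygous, but two copies disturb HSN development in some worms. If my null is especially vulnerable, I would mistake badly built neurons for failed transmission, and a homozygous control would not reveal the error. Discarding bloated animals could also bias things if the null itself retains eggs.

So each genotype needs two verified parental stocks, one homozygous for the transgene and one lacking it, both carrying lite-1(ce314) and lin-15(n765ts) homozygously. The transgenic stock must supply the males. That way, any glowing daughter is a heterozygote and cannot have come from selfing.

I will pick those daughters at late L4, feed retinal for 24 hours, and count eggs over 60 seconds of light. I need roughly 20 per group, plus groups without retinal.

Nobody has quantified the damage, so I must look for myself at HSN cell bodies, processes and vulval synapses, including in the rescue. Persistent abnormalities would rule out a pure signaling claim.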